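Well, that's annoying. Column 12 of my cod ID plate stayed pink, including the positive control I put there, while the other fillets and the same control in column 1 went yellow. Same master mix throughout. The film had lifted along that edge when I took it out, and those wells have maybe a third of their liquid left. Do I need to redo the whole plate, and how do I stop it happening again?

No, just redo column 12. The lifted film let those wells evaporate, concentrating the salts and other reagents enough to stop amplification. Their positive control failed too, so those fillets have no result yet and shouldn't be called non-cod. The other results stand, provided your no-template controls stayed pink and the volumes look normal. Check column 11 and the corners, and repeat any that look low.

Use the same extracts with fresh mix and both positive and negative controls, ideally in capped strip tubes. Don't top up or reheat the old wells. If a fillet stays pink while the controls work, try a 1:10 dilution and a cod DNA spike to check for inhibition before suspecting another species.

For future plates, use PCR-rated film on a dry rim and press it down with an applicator, going over every edge twice. In a thermocycler, use the heated lid at about 75–80 °C or above, with a compression pad if the instrument allows one. If the film still lifts, or you use an open block, switch to strip caps or a heat seal. Leaving the outer columns empty also helps.

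Since the seal opened on an amplified plate, bag and bin it, wipe nearby benches with 10% bleach followed by water, and set up the repeat elsewhere with fresh gloves.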